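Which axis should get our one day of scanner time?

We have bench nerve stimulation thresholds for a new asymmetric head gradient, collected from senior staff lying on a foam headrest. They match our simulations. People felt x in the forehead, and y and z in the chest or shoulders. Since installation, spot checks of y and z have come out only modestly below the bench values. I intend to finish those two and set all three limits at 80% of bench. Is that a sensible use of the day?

Checking two axes and applying a common margin assumes that all three transfer alike, but the axis that stimulates the face can drop about twice as far. Your 20% may not cover it, so spend the day on x.

Its threshold rises steeply as the head moves footward, on the order of 20 mT/m per centimeter. Shoulders block inward errors, so unimaged heads probably sat too far out. Older volunteers inflate it further. Matching simulations excludes neither problem.

Work toward 20–30 people across your intended ages, including young adults. Use the real RF coil at the deepest working insertion, and measure the glabella's offset from isocenter on a localizer. At several rise times, raise the amplitude to first sensation, refine in small steps, and note the site. Repeat 2 and 4 cm footward, since the magnitudes above rest on one coil.

Fit the yes/no responses logistically against amplitude, rise time, age and offset, letting the last two interact with rise time. Keep nonresponders. Set limits below the fitted median for young participants at full depth.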